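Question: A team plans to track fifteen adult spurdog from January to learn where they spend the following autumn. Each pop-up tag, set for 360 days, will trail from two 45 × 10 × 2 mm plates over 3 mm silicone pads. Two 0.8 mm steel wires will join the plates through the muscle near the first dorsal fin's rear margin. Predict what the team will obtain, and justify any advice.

Model answer: The design concentrates a long-lasting force on a very small area of deformable material. Under those conditions, initial strength is a poor guide to lifetime, because tiny displacements accumulate until the fastener reaches the surface.

The force here is probably drag on the tag, and the material is the thin muscle below the fin. The pads cushion the skin, but the wires can still travel through that muscle until the entire harness detaches. Field evidence, though slight, places this at approximately six to seven months. The team should therefore expect useful spring tracks, many tags adrift by July or August, and little from the autumn that they set out to study.

They should place the plates further forward, anchoring the front wire in the cartilage at the base of the first dorsal spine. As the correct depth is not established, they should first dissect a carcass of similar length. The front needle should cross from flank to flank where the spine originates, clear of the hard spine and above the vertebral column, with the rear needle parallel in muscle one hole spacing behind.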